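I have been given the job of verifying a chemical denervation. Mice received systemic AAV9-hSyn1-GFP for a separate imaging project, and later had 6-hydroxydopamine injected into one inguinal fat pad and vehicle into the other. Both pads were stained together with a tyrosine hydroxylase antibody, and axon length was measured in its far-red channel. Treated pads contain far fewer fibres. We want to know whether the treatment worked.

Rejecting these measurements because of the vector would waste a valid result. Systemic AAV9-hSyn1 can overlook tyrosine hydroxylase and CGRP axons in this fat, so measurements based on GFP would call for EF1α and, given mixed reports, a co-staining check of coverage. These lengths came from an antibody against the endogenous enzyme, which detects fibres whether or not they express GFP. I will therefore do the ordinary paired comparison within mice, using matched regions and identical thresholds, and report that treatment depleted the tyrosine hydroxylase-positive fibres.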